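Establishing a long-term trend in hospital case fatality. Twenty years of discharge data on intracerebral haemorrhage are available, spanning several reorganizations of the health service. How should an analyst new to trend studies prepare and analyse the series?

Start by making the series comparable over time, because changes in recording can easily look like changes in survival. I'd first build a calendar of reorganizations, coding revisions, payment reforms and hospital mergers, ideally with a long-serving coder.

Then prepare the data with one set of rules:

- Select adults with a principal diagnosis of ICD-9 431 or ICD-10 I61, excluding trauma. Track unspecified stroke (436, I64) alongside, since better imaging moves patients out of that group.
- Join stays separated by a day or less into one episode. Centralization increases transfers, which otherwise inflate the count of survivors.
- Identify first events with a fixed lookback, such as three years, sacrificing the earliest years so that every year is treated equally.
- Use death within 30 days of admission if you can link death records. Otherwise, report in-hospital death within 7 and 30 days alongside length of stay, since shorter stays lower hospital mortality by themselves.
- Assign patients to stable areas of residence, which survive reorganizations better than hospital identifiers.

Before modelling, plot annual admissions, deaths, age, transfers and crude fatality against your calendar. A sudden step usually points to the data, while clinical improvement tends to be gradual.

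Next, standardize by age and sex to the pooled cohort. Fit a logistic model with age, sex and a restricted cubic spline for year with about four knots, allowing for clustering by hospital. Present standardized annual risks with confidence intervals and the absolute change. Keep comorbidity adjustment secondary, because fuller coding makes later patients look sicker and exaggerates improvement.

Joinpoint regression is useful if you want to find when the trend changed. Interrupted time series is better for evaluating one dated reform, preferably with an unaffected region as a control.

Finally, repeat the analysis in continuously reporting areas and with unspecified stroke included, and compare it with a stroke registry or national mortality figures. If a break can't be reconciled, report the periods separately.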